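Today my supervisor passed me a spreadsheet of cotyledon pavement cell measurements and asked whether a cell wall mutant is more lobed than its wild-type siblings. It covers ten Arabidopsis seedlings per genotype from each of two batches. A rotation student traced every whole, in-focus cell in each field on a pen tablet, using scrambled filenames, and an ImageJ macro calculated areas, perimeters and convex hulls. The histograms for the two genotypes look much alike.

Similar histograms would give me pause if a program had found the cells. Automated segmentation can skip the biggest, most convoluted ones, leaving a mutant with extra lobes looking normal, and I would then need outlines chosen independently of it.

These outlines, however, were all drawn by hand, blind, and they cover every eligible cell. The macro only did arithmetic. There was no detection stage at which complex cells could vanish, so I can use the spreadsheet as it stands.

I will calculate circularity as 4π × area / perimeter² and solidity as area divided by convex hull area. Then I will take seedling means for those ratios and for area, and compare genotypes with seedlings as replicates, allowing for batch. Lower ratios in the mutant would suggest more lobing.

My reply will give the differences and their confidence intervals. If those are tight enough to rule out a change we would care about, I will say that the mutant's lobing matches its siblings'.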